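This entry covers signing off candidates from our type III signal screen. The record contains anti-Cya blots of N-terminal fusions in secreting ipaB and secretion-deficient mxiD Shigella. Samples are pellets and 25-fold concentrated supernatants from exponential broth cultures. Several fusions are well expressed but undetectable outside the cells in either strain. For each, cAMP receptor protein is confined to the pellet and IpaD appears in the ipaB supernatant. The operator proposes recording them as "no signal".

These negatives come from concentrated liquid-culture supernatants, so the proposed call is right. Negatives need retesting when they rest on a missing colony halo, because plates can miss real secretion. These samples have already had the test that settles that doubt.

1. Confirm the Cya band in each pellet. An empty supernatant is informative only if the fusion was made.
2. Initial the controls. Retained cAMP receptor protein shows that the cells stayed intact, and released IpaD shows that each ipaB transformant could secrete.
3. Enter "no signal" without ordering another secretion assay. A visible supernatant band would have to be weighed against expression, but here there is no band to weigh.
4. Write "liquid culture" beside the call, so that later readers know what supports it.
5. Check the annotated start codon and compare orthologs, as for any final negative. The wrong segment may have been fused.
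6. Word the conclusion as applying to the tested construct, since a fusion can present a real signal poorly.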